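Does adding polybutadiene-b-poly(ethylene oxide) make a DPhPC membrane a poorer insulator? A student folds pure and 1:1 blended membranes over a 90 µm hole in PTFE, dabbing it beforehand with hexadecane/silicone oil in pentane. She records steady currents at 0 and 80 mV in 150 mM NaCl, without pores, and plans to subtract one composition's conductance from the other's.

Repeat both measurements on silicone-free films pretreated with 4% v/v hexadecane in pentane. To see why, note that current crosses the membrane and its oily rim in parallel:

G = [I(V) − I(0)]/V = G(membrane) + G(rim).

Subtraction isolates the polymer's contribution only if the oil affects both compositions equally. However, the hybrid reportedly leaks with silicone oil and seals with hexadecane alone, while DPhPC tolerates either. Her difference could therefore include an oil-dependent leak in either term. The evidence is qualitative, so confirm it by testing both compositions with both oils.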